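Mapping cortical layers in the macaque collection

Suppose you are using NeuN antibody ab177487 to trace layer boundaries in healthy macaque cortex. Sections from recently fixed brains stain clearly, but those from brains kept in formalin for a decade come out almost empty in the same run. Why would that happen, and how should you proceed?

In human prefrontal cortex, ab177487 fails from five years in formalin, while ab104224 still works at twenty. Cross-links might mask one binding site more, or the protein might be damaged; neither explanation has been tested.

1. Try ab104224 at 1:5,000 after citrate retrieval, because empty sections may still contain neurons.
2. Compare both antibodies on your longest-fixed and briefly fixed brains, because labs' results vary and macaques may differ.
3. Match fixation times, because even successful staining fades.
4. Map with whichever antibody shows abundant neurons at both extremes.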